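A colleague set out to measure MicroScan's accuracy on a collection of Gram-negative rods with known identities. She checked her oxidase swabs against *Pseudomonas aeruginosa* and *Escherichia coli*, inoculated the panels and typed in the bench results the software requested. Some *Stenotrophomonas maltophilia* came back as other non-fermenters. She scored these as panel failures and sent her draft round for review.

The draft blames the panel too early. Oxidase readings for *S. maltophilia* can vary between products, and one positive entry can change the name although every well is correct. Her two clear-cut controls cannot expose this. She should try her swabs and another manufacturer's product on those controls and ideally ten or more confirmed *S. maltophilia*. She should then retest the misidentified isolates with the second product and recalculate each biotype, leaving the wells unchanged. Recovering the right species at 85% probability or higher implicates the oxidase step. Positives shown by both products should stand.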